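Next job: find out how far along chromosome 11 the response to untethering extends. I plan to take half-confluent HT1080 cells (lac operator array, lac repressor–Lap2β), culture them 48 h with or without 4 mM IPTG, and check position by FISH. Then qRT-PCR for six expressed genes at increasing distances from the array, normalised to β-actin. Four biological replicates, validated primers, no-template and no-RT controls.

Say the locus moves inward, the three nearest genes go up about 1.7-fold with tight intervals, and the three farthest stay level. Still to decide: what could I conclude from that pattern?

The response sorts by distance from the array: three near genes up, three far genes level. That matters because only one set of cultures gets IPTG, and 4 mM for two days makes me wonder about a direct effect on transcription. However, human cells have no lac regulatory system of their own, and IPTG is largely inert in them at this dose. A side effect would also have to pick out exactly the three genes nearest an engineered insertion. A shift in β-actin would move all six ratios together, which the level genes argue against. IPTG acting independently of the tether is not a credible explanation.

I could conclude that releasing the tether lets the locus move inward and relieves repression of nearby genes, raising their total transcript about 1.7-fold within 48 h. The response reaches at least as far as the third gene and is undetectable at the three beyond it. Record the third gene's distance as the minimum reach, with the apparent limit between genes three and four, at the resolution these six genes allow.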